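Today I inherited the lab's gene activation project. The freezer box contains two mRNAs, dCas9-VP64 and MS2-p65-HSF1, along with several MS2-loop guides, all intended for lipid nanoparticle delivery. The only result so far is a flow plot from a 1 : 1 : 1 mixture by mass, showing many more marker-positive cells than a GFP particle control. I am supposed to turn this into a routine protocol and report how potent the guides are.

What does that plot actually tell me? Something in the mixture raises the marker, but it need not be the guide. MS2-p65-HSF1 (MPH) can activate a promoter untargeted when there is too much of it. Perhaps the surplus acts freely once the guide's loops are full, although that is unproven. GFP particles lack MPH, so I have to record the result as inconclusive and settle the ratio before discussing potency.

First, I'll work from 0.8 : 0.00625 : 1 for dCas9-VP64, MPH and guide. For a total mass T, that means 0.443T, 0.0035T and 0.554T, and a sensible first dose is 80 ng, 0.6 ng and 100 ng on 100,000 cells. The inherited recipe has over a hundred times as much MPH per guide. Halving it would barely help, and diluting everything would preserve the imbalance.

Second, I need each RNA in its own particles. That lets me hold dCas9-VP64 and guide steady while stepping MPH down from about 100 ng to 0.1 ng, with a zero well too.

Third, each step needs a targeting guide, ideally one validated elsewhere, and a scrambled guide with the same loops. I must order that control today, because the whole interpretation depends on it. Untreated wells will supply the baseline.

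Fourth, I'll plot percent positive with targeting minus percent positive with scrambled. I want the least MPH that puts this near its maximum while scrambled sits close to baseline. The brightest well may well lose.

Fifth, I'll co-encapsulate at the winning ratio and titrate total RNA, checking scrambled again. If it creeps up, I'll reduce MPH before anything else and run MPH alone to find the source.

Only then will I score the guides. Evidence for the starting ratio is thin, and our promoter may be less susceptible, which the scrambled curve will show. The protocol will require a fresh titration whenever the promoter, cells or formulation change.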